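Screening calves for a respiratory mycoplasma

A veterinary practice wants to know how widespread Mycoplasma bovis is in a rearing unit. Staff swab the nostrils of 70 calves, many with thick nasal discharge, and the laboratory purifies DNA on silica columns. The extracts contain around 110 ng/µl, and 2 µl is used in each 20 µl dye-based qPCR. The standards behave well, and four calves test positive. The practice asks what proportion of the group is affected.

The proportion cannot yet be given, because good standards say nothing about how the extracts amplify. Material from mucus-rich swabs can survive column purification and suppress the signal completely. A tenfold dilution costs about 3.3 cycles, so it improves detection whenever it removes a longer delay. Positives may increase severalfold.

Test all 70 extracts both undiluted and at 1:10, especially the 66 negatives. Count a calf as positive if either well amplifies with the correct melt peak. Where both amplify, subtract the undiluted Cq from the diluted Cq; a result well below 3.3 indicates inhibition. Choose the routine dilution by comparing how many samples are detected only when diluted with how many are detected only undiluted, since the worst extracts yield no Cq difference at all.

Even the corrected figure describes nasal shedding. To assess carriage, prefer nasopharyngeal swabs, which can supply more target with less background.

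The evidence for this approach comes from limited work in sheep, so let the paired wells decide for cattle. If the difference is near 3.3 and nothing is rescued, keep using undiluted DNA.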